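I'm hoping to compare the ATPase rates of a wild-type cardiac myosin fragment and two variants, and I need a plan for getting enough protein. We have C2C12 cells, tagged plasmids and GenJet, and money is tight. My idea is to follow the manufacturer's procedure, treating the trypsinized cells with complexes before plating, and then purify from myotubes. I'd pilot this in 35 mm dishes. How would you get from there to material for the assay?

Transfect the myoblasts while they are attached and about 95% confluent. With these cells and this reagent, the suspension procedure can leave many rounded cells and a few small myotubes with little myosin to purify. The evidence for impaired differentiation is visual and the cause is unsettled, but attached transfection gives much better expression. Two-thirds more cells won't fix the suspension procedure.

1. For each dish, mix 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM. Let it stand for 15 minutes at room temperature.

2. Remove the culture medium, add a separate 200 µL of serum-free DMEM, and then add the complexes. You need the full 400 µL. Omitting the extra medium lowers expression, probably because the cells are poorly covered.

3. Incubate for 20 minutes at 37 °C. Doubling the time or dose brings no clear benefit.

4. A workable continuation is to add 2 mL warm growth medium, wait 3.5 hours, and rinse with DPBS.

5. Switch to DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Replace it daily, checking for myotubes as you do.

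6. Harvest on day 7, around when myosin fragment expression can begin to plateau. Purify through your tag and measure the recovery for each construct.

For budgeting, expect about a quarter less protein than optimized JetPrime transfection would give, at less than a third of the reagent cost per unit of protein.

Divide the amount your ATPase measurements require by the pilot recovery per dish to find how many dishes to grow. The method also scales to 60 mm dishes if that number is awkward. Run the attached pilot with all three plasmids, and size each production batch from its own yield.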